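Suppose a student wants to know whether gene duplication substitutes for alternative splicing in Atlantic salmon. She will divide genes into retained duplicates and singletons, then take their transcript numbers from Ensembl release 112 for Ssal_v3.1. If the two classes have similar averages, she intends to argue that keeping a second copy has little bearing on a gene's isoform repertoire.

**1. What should she inspect before averaging?**

She should count distinct transcript IDs for every gene in the whole GTF, before any filtering, and examine the upper end of the frequency table. This annotation goes no higher than ten, so a gene listed with ten has to be read as having at least ten.

**2. How could equal averages conceal a difference?**

Assume that a technical cap is responsible, which is only one possible explanation. Each class's mean then falls by p × e, the fraction of genes at the cap times their average number of omitted isoforms. If p were 0.05 for duplicates and 0.20 for singletons, with e = 3 in both, the losses would be 0.15 and 0.60. That would hide a gap of 0.45 isoforms per gene. The annotation supplies p but not e, so she cannot calculate a correction.

**3. What should she present?**

She should show both distributions, ending in "ten or more", and state the share of each class in that category. She should not rest her evolutionary argument on matching averages.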